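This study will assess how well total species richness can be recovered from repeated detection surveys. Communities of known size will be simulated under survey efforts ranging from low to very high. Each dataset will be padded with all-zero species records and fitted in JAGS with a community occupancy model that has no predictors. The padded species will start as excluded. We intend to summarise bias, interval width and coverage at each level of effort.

We will place Normal(0, SD 2.25) priors on the logit-scale community means and Beta(0.001, 1) on inclusion. These limit inflation compared with SD 31 and Uniform(0, 1). Under these same priors, however, surveys that find nearly every species produce the worst richness R-hat values, commonly over 1.5 and sometimes infinite. Discarding fits on R-hat alone would therefore remove many of the best surveys. Automatic extension is also inadequate, since high values can remain in the last 50,000 of 200,000 samples per chain. It is not known whether retaining more would help.

Every fit whose richness R-hat remains above 1.1 will be handled as follows.

1. We will inspect each chain's richness trace against the observed species count.
2. We will assess the community-level occupancy and detection parameters separately. They usually converge, so this alone will not clear a fit.
3. We will add a chain with every augmented species initially included, using identical burn-in. This is the central check, because chains sharing a start cannot reveal dependence on it.
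4. We will tabulate the share of draws at each richness value, chain by chain.
5. Where chains stick, we will first try summing the inclusion indicators out of the likelihood. That remedy has yet to be demonstrated, so refits will face the same scrutiny.

We will also record the fraction of species missed. Beyond about 15–20%, estimates are wide and frequently inflated, and we will read them only as a sign of possible missed species.

A flagged fit will enter the main summaries, with its richness distribution and R-hat, if its community parameters converge and all chains settle near the observed count with only brief departures. If chains hold different values for long periods or depend on their starts, we will mark the interval as untrustworthy and report the number of such fits at each effort level.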